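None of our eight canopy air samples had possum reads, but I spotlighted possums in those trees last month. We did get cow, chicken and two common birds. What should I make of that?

I wouldn't read that as absence. Two wild birds across eight samples suggests you're detecting only a little of what lives there, and the cow and chicken could be from farms, food or reagents, so check your blanks. I'd consider these causes, likeliest first.

1. You caught or extracted too little possum DNA. Sample for two or three dry nights, within a few metres of dens or regular routes, and run four to six PCR replicates per extract. If your collectors are passive, try dry sterile cotton gauze extracted with DNeasy Blood and Tissue alongside your current method. Sticky surfaces or other kits may give less usable DNA, missing scarce wildlife while still detecting livestock.
2. Your assay misses or swamps them. Check the primers and any human blocker against your species' sequence, as marsupials can mismatch general primers. A possum-specific qPCR on your existing extracts avoids both problems.
3. The reads were lost in analysis. Confirm your species is in the reference database, and BLAST the unassigned and filtered reads.
4. The possums were feeding elsewhere. They follow flowers and new growth, so spotlight or run a camera while sampling.

Start with the unassigned reads, since that's free. Then test DNA from possum hair or scat, both alone and spiked at a low level into an air extract. Failure alone points to the assay, failure only in the mixture suggests swamping or inhibition, and success in both points to sampling or extraction.

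If air still gives nothing with possums on camera, swab the bark along their routes or collect scats underneath.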